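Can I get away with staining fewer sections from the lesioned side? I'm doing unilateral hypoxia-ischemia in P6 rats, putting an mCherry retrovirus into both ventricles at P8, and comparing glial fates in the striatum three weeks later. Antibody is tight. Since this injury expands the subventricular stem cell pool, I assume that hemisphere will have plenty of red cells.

Budgeting from stem cell expansion is common, but your virus mostly labels dividing progenitors, which the injury has just depleted. Expect fewer red cells there, probably for that reason.

The evidence is limited, so harvest a few pups 48 hours after injection. Calculate R = injured count / contralateral count, and stain roughly 1/R times as many lesioned sections. At three weeks, remeasure R in matched striatal sections and multiply it by each fate's injured-to-contralateral percentage ratio. Only a product above 1 means more labeled cells of that type.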